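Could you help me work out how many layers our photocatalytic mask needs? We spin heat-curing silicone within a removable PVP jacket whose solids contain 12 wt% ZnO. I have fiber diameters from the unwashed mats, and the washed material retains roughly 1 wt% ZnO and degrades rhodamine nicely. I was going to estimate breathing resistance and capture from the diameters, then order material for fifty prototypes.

Measure airflow through one fully washed layer before calculating or ordering anything. With ZnO in the jacket, silicone fibers can coalesce when the PVP dissolves, so your diameters may describe a network that no longer exists. Neither low zinc content nor dye removal rules this out. Masks pass roughly 80–180 L/(m²·s) at 100 Pa, whereas a fused layer passes almost nothing. This behavior is known from just one material system, so confirm it by imaging your washed sample.

If it has fused, rebuild the layer this way.

1. Omit ZnO while spinning onto a 100 °C mesh, and allow 24 hours of curing at that temperature.
2. Take off the jacket with three ethanol washes.
3. Place the supported layer in isopropanol with ZnO at 0.1–0.35 mg/mL, totaling 4–14% of the layer's weight. That ZnO mass divided by concentration sets the volume.
4. Apply 365 nm light at 5 mW/cm² for two hours before rinsing and drying.

Recheck permeability against several untreated layers. Then choose the layer count from measured capture and resistance of real stacks, since alcohol drains electrostatic charge and one layer may catch only about two-thirds of submicron particles.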